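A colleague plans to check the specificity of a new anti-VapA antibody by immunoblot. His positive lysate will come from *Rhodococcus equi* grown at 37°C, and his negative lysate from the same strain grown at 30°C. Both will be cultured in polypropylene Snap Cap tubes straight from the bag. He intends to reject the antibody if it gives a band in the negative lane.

This plan could discard a good antibody. Some plastic tubes make *R. equi* produce VapA at 30°C, so a band in his negative lane could be the real protein. Glass-grown cells have no detectable VapA at that temperature.

He should raise the starter overnight in glass at 30°C and pH 7, dilute it to OD600 0.1 in 3 mL of brain heart infusion, and shake it in glass for 18 hours at 30°C and 200 rpm. Any plastic lot must first match glass on a blot. Approve the plan once it specifies glass.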